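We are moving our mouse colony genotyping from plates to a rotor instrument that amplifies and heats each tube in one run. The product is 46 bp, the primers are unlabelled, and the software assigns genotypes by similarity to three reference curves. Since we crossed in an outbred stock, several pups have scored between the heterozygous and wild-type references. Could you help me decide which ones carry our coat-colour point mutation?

Most people would first relax the confidence threshold and accept the nearest reference. That could label carriers as wild type. If the mutant chromosome mismatches a primer, even at the 5' end, it can start amplifying late, leaving a curve that resembles the well-matched allele's homozygote. A rotor's temperature uniformity cannot correct that imbalance.

Rerun the doubtful pups and inspect their normalised and derivative plots. If a second heterozygote shape persists, suspend those calls. With primers outside the assay, sequence roughly 500 bp around the mutation in a doubtful pup, a typical carrier and a homozygote. Check every base under both assay primers. The 46 bp product would merely show your own oligos there.

Should either site vary, move that primer and revalidate on about two dozen varied mice, or genotype by sequencing. Also sequence some apparent homozygotes, since total dropout leaves no odd curve.

The 5' effect is only thinly documented, so let the reads settle the diagnosis. They will also reveal any variant between the primers, which would change melting directly.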